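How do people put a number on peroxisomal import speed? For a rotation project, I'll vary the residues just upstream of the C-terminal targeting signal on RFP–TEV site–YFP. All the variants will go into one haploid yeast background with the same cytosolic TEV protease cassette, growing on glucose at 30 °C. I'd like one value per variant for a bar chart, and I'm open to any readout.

Best answer: Your design uses an enzyme as a stopwatch, and it needs a record that freezes when the cargo crosses a membrane. A chemical record freezes only if the enzyme is left behind. With a pathway that carries assembled complexes, the stopwatch may keep running on the far side.

The tempting number here is percent uncut on a blot. However, peroxisomes take up folded proteins with their partners, and the protease probably comes in holding the reporter. Further cutting would pull down your tallest bars, suggesting that the upstream residues hardly matter even if they change import tenfold.

Plot the share of RFP that ends up in peroxisomes. Early cleavage strands it outside, while late cleavage leaves it enclosed, so this record holds.

Collect live confocal images with the same settings throughout, and identify the organelles by YFP. After removing background, calculate B, the mean RFP brightness of peroxisomes relative to cytosol. Brightness reflects concentration, so it needs weighting by volume: f = Bv/(Bv + 1 − v), with v ≈ 0.0085 for the peroxisomal portion of the cell. A ratio of 10 becomes about 8%, and 100 becomes about 46%. Label those percentages approximate, since peroxisomes are near the resolution limit, and order your variants by them as long as the strains share the same v.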